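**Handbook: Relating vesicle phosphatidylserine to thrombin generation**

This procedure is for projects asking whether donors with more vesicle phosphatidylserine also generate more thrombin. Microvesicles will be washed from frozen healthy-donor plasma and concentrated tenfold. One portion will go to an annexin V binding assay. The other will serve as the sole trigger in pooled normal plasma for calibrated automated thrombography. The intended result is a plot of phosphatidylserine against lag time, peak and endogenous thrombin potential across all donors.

Healthy-donor vesicles are the only trigger here, and they are weak. The pool's tissue factor pathway inhibitor (TFPI) damps them, so most curves stay unfinished even without corn trypsin inhibitor (CTI). Thrombin potentials go missing, peaks are overestimated, and lags beyond about 20 minutes repeat poorly. Plotting only finished curves would bias the correlation.

1. Prepare a CTI-free pool in tubes with little contact activation, such as Monovette 0.106 M citrate. With CTI present, even the next step leaves curves unfinished.
2. Preincubate the pool with inhibitory anti-human TFPI antibody to obtain complete curves and close duplicates. One C-terminal antibody works at 100 µg/mL for 15 minutes at 37°C.
3. Leave out phospholipid reagent, since it would mask the vesicle differences being studied.
4. Combine 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Use treated plasma in calibrators so that they match.
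5. Warm for 10 minutes at 37°C, add calcium and fluorogenic substrate, and read for 90 minutes.
6. Check your own pool and antibody with the weakest sample and a vesicle-free blank in treated plasma. Once the sample finishes and the blank is flat, measure and plot every donor.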